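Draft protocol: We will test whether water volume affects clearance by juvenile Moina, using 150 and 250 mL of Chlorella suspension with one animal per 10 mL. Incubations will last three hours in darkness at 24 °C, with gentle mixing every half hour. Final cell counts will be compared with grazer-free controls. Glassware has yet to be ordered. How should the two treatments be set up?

Comments: Any increase in volume has to go upward, outward or both. When the subjects move about, changing their enclosure's proportions can change their behaviour, and this gets attributed to size.

Moina clear less as water becomes deeper relative to its width, probably because they swim less and find less food. Filling one type of beaker higher would make volume seem to suppress grazing. Widening at constant depth would generally suggest the reverse. Controls contain no swimmers and cannot correct either error, so hold the depth-to-diameter ratio steady.

1. For a ratio of 0.5, use internal diameters of 7.3 cm for 150 mL and 8.6 cm for 250 mL.
2. Proportional scaling is untested and still alters depth, so add a ratio of 0.8, using 6.2 and 7.4 cm.
3. Prepare six grazed vessels and six controls per geometry.
4. Test volume, ratio and their interaction.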